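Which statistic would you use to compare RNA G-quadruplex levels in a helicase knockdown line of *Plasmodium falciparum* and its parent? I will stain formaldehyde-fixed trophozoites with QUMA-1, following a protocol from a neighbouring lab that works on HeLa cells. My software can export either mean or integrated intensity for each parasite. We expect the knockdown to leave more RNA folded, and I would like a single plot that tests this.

The detail that stands out is the move from HeLa cells to fixed parasites, because you cannot count on the dye's RNA selectivity coming with it. In fixed *P. falciparum*, much of the staining looks nuclear and is DNase-sensitive, while RNase removes only part. Both of your statistics would include that signal, so a brighter knockdown need not mean more folded RNA. The evidence is limited and qualitative, and comes from saponin-released, air-dried 3D7, so test your own lines and protocol.

Make three fixed, permeabilised slides per line. Leave one in buffer, digest one with 0.12 U/µl DNase, and digest one with 5 U RNase A plus 20 U RNase T1, each for 1 h at 37°C. Do three PBS washes of 5 min, putting 1 µM QUMA-1 and 2 µg/ml DAPI in the last, and rinse in RNase-free water. Check DNA digestion with DAPI and image stage-matched parasites identically.

Plot all three treatments for both lines, and test your prediction only on the RNase-sensitive, DNase-resistant signal, calling it candidate RNA quadruplex signal.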